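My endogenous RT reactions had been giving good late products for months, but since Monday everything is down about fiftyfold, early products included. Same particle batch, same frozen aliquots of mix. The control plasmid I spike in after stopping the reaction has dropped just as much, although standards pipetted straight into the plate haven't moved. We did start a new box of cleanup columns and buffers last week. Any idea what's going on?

The new cleanup kit is almost certainly responsible, since your spike goes in after the reaction and drops just as much.

- Most likely, the wash concentrate never got its ethanol, so it is stripping off your DNA. Make up a fresh bottle yourself.
- The binding buffer may be wrong or missing its isopropanol, or the columns may be faulty. Clean up plasmid alone, crossing old and new columns and buffers.
- Ethanol or guanidine carryover could be inhibiting the PCR. If a tenfold dilution adds much less than 3.3 cycles, add another wash and a dry spin.

If fresh wash doesn't fix it, switch lots or ethanol precipitate with glycogen. Repeat this week's samples, because a fiftyfold correction won't be reliable.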